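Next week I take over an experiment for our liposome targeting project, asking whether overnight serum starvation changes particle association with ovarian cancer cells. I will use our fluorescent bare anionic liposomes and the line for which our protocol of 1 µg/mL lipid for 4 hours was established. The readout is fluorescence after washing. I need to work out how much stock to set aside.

Is there any reason to revisit the dose? There would be if I were adding a polymer or changing its attachment. Densely grafted poly(L-glutamate) costs about tenfold in association in at least one ovarian cancer line, while layering it on poly(L-arginine) gains about tenfold over bare. Hyaluronan grafts, for their part, increase uptake in CD44-rich liver cancer cells. A new coating would therefore need its own comparison with uncoated particles.

These liposomes are bare, though, and the dose was established for them in these very cells. There is no coating effect to allow for.

I will treat fed and starved cells in the same assay medium, wash, and read as usual. Untreated cells and cell-free wells given liposomes will supply the backgrounds, and I will normalise to cell number because starvation can slow growth. At 100 µL per well, each treated well takes 0.1 µg of lipid, so 60 wells take 6 µg. I will set aside 8 µg to cover pipetting and run the protocol at its existing dose.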